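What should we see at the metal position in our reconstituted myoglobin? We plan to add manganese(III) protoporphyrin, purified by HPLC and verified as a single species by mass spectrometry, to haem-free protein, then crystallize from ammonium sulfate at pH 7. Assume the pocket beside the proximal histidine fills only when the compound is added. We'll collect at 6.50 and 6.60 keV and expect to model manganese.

You would be confirming only the element you put in, which is risky when a site can choose among ions in solution. There, a trace of a stronger binder probably competes with the additive. Thus a histidine/carboxylate site grown with MnCl₂ can contain much zinc and still respond at the Mn edge.

Such competition needs a position open to free ions, and yours isn't one. The manganese arrives already enclosed in a verified porphyrin, and doesn't exchange out of that ring in neutral crystallization liquor. Stray zinc has no route into it.

Expect one strong peak at the ring's centre at 6.60 keV and a much weaker one at 6.50 keV. Collect the two datasets and model manganese as planned.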